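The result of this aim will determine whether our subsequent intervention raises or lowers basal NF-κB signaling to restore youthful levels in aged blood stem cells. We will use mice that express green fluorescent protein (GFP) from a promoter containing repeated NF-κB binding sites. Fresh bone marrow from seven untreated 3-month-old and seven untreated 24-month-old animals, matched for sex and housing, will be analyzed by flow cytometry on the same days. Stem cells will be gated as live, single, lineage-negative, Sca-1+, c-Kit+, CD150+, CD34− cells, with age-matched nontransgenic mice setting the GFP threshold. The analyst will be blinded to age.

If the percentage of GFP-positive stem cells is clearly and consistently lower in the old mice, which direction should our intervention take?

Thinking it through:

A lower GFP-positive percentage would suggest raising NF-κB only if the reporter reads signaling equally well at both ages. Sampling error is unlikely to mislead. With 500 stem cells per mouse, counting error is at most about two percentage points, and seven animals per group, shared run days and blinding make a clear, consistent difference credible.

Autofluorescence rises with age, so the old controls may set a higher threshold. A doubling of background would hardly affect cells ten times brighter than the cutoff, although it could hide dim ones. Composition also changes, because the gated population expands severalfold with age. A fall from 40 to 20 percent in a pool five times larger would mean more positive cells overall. In either pool, moreover, most cells are negative, so the percentage says little about the typical cell. Suppose detection requires ten units of activity. If 40 percent of young cells have twelve units and the rest have one, the mean is 5.4. If 20 percent of old cells have twelve and the rest have seven, the mean is 8. Signaling has risen by nearly half while the positive fraction has halved, with the reporter fully functional. The low-grade inflammation of aging makes such a pattern plausible.

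The gate could add to this, because it counts only cells that remain CD150-positive and CD34-negative. Any tendency of strongly activated old cells to differentiate faster would selectively remove green cells. These data can neither establish nor exclude either explanation.

I am confident that the direction should not be chosen from this percentage. Measure phospho-p65 and endogenous target transcripts in fresh cells from the same marrow, then lower signaling if they rise with age and raise it only if they fall.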